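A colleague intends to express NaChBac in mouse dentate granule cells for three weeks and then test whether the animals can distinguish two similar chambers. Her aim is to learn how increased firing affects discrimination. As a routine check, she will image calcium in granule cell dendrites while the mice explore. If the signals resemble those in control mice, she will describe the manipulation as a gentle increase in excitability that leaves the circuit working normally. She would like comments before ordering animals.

The plan needs a direct measure of firing, since dendritic calcium can enter without spikes. In Drosophila Kenyon cells, four days of adult NaChBac expression strongly suppresses spiking and impairs learning, although odour-evoked axonal and dendritic calcium looks normal.

She should make somatic whole-cell recordings in vivo at three weeks, from expressing mice and identically treated controls lacking the channel. Both groups should receive the same current steps, scaled for granule cells. She should then compare counts of fast, narrow spikes at each step, inspecting the traces and excluding slow plateaus.

Is that sure to settle it? The counts will reliably show whether current-evoked spiking has risen or fallen. The fly outcome is not established for mice, and NaChBac does increase excitability in some neurons. If she cannot patch, she could try looking for a deficit in cell-body ΔF/F, averaged across stimuli and all cells, silent ones included. That reveals the deficit in Kenyon cells, but a normal value would not establish normal spiking.

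I recommend approving the plan with the three-week recordings added.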